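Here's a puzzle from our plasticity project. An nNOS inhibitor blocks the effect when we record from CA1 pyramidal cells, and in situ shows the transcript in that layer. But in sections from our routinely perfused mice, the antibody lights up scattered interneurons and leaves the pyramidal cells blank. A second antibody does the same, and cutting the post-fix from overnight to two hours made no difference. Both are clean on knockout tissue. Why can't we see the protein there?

The perfusion fixative is probably masking it. Pyramidal nNOS is sparse and largely bound in synaptic complexes, which standard 4% paraformaldehyde cross-links before the post-fix even starts, so lower the concentration as well as the time. Strongly expressing interneurons show regardless, though weaker ones can be hidden too.

1. Perfuse with 0.5 to 1% paraformaldehyde in 0.1 M phosphate buffer, alongside a 4% brain. Start at 1%, with little or no post-fix at that same concentration. The best duration is uncertain, so pilot for the shortest that preserves morphology. Cryoprotect and handle gently, as the tissue will be soft. Look in thin confocal planes for faint somata, and for dendrites and puncta in stratum radiatum.
2. For existing sections, try citrate retrieval (pH 6, 80°C, 30 minutes) or brief pepsin digestion.
3. If it's still faint, low abundance may be the limit, so add tyramide amplification.

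Run knockout tissue through each new condition. Should everything stay blank, delete nNOS selectively in pyramidal cells and record again, since the inhibitor could be acting on interneurons.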